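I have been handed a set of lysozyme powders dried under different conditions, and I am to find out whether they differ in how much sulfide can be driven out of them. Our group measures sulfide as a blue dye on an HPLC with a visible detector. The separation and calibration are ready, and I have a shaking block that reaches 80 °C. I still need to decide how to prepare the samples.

The obvious start is a short heating in NaOH with plenty of ascorbate to reduce the sulfur off. But alkali needs no such help, and at this temperature ascorbate would cost me much of the yield. The reason is unsettled. My column can separate dye from background, but it cannot restore sulfide that I never collected.

So each tube gets 0.5 mg lysozyme in 50 µL and just three additions. I will use 100 µL of 0.4 M trisodium phosphate, which behaves more consistently than NaOH, then 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. The zinc has to be there before heating to catch sulfide as it forms.

At 95 °C I would allow 45 minutes. With my cooler block, an hour is only a starting point, so I will run a time course in capped tubes and work on the plateau. Then I can wash the pellets, form methylene blue and inject. Blanks, standards and albumin will go through everything, and I will label the results alkali-labile sulfur.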